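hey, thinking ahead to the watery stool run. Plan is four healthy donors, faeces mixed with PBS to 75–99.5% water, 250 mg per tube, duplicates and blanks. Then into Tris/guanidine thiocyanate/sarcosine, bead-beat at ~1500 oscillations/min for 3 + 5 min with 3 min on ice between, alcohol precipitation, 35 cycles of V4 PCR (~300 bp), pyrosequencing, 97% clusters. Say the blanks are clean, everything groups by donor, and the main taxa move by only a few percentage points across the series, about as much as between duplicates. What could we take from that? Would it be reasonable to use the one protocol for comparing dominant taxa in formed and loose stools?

Yes, that would be reasonable. You could conclude that, across this range, water content has no effect on the dominant taxa that stands out from ordinary replicate variation, and that donor differences survive dilution.

The wettest tubes hold only about 1 mg of solids, against roughly 60 mg at 75% water, so I did wonder whether eight minutes of beating would shear their DNA more. To matter, though, it would have to break much of the template down to around your 300 bp amplicon, and do so unequally among taxa. Bead-beating generally leaves fragments of a few kilobases or more, so most V4 targets remain intact. Any important distortion would also appear as a drift with dilution beyond the duplicate scatter, which your supposed result doesn't have. Clean blanks and grouping by donor likewise argue against reagent DNA taking over the dilute samples at 35 cycles.

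I'd use the same 250 mg input and protocol for both formed and loose stools, and compare the dominant taxa as relative abundances.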